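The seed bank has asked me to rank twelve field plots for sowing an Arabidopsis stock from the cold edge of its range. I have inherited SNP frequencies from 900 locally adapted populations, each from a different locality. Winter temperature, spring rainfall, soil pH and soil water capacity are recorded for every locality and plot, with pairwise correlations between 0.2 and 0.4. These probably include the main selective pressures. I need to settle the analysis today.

I will fit all four standardized variables jointly in one latent factor mixed model, as usual. Its effect matrix B gives each plot's offset as dᵀBᵀBd/L, for L SNPs and source-to-plot differences d, and I will favor low values.

With only a few dozen populations, I would worry about noisy division of effects among correlated predictors, and would stack separate fits. But I have 900, which is ample for disentangling correlations this modest. Separate fits would count shared effects repeatedly while removing very little noise.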